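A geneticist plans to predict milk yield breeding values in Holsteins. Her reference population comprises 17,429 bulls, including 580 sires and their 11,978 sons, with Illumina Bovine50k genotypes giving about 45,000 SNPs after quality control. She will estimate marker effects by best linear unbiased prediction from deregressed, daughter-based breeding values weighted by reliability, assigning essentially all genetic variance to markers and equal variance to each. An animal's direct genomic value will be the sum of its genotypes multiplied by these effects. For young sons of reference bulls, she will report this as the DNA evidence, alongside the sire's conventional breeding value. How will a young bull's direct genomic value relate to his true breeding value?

Suppose the top young bulls later receive daughter proofs below their predictions, although genotype quality, reliability weighting and model fit all looked sound. Too little information is an unlikely cause, since 17,429 proven bulls and 45,000 markers make a strong reference for a breed with such extensive linkage disequilibrium.

Working backwards leads to the assignment of essentially all genetic variance to markers. The chip tags causal variants imperfectly, missing perhaps a tenth to a fifth of the additive variance as a rough estimate. Daughter proofs still contain that portion. With no residual polygenic term to receive it, some is loaded onto markers that distinguish families. With about 21 sons per sire, this is likely, and a random validation split would tend to conceal it because the same families and generations appear on both sides. These effects carry forward less faithfully than the model assumes, overstating differences among young animals. The damage to ranking should be small, but even a regression of true on predicted value of 0.9 would turn a predicted advantage of 1,000 kg into 900 kg.

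The report adds a related problem. A son's genomic value should resemble his sire's breeding value because he inherits half his genes from him. However, the sire's proof also helped to estimate the marker effects, so the two figures share errors. Their agreement will look like independent confirmation when it partly reflects the same daughters counted twice.

The direct genomic value should therefore correlate well with true breeding value, roughly 0.7–0.85, but will probably be somewhat overdispersed and lean too heavily on the sire's proof, flattering the top sons of highly rated sires. She should fit a residual polygenic component, trying about 5–20% of genetic variance, and check the regression slope in a later-born proven cohort. She should then report one combined breeding value that accounts for the overlap with pedigree information.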